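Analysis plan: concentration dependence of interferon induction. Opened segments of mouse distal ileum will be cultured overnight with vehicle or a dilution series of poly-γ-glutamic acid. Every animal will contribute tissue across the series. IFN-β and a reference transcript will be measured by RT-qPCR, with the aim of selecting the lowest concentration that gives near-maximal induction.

The primary sample will be villi shed into the medium. Overnight treatment raises IFN-β mRNA there without clearly raising it in the residual segment, so a segment-only curve could look flat despite real induction.

Medium and cold PBS rinses will be centrifuged together, provisionally at 500 × g for 5 minutes at 4 °C. Seeing villi in the supernatant by microscopy would make us revise those settings. Pellets will be lysed immediately and residual segments extracted separately.

Segments will be matched to vehicle controls by animal and presence of a Peyer's patch. Villi from patch-bearing pieces respond more strongly, and mixing types would distort the curve. For each fraction and type, we will plot 2^−ΔΔCq against concentration, where ΔΔCq is the treated minus vehicle difference in Cq(IFN-β) − Cq(reference).

A concentration-dependent change in pellet RNA yield or integrity would make us reconsider reading the curve as induction alone, since treatment might affect shedding or survival. Otherwise, we will select the working concentration from the villus curves.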